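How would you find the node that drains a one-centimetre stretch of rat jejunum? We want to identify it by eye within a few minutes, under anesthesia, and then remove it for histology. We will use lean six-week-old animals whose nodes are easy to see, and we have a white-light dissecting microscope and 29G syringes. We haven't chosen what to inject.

Mesenteric fat is the usual complaint, but it shouldn't obscure anything in rats that lean.

Your difficulty is that locating one outlet for one small area makes competing demands. Substances that move freely tend to blur their starting point, and those that stay sharply confined may never leave. You could therefore remove a neighbouring segment's node, or find none at all.

Which product strikes the balance has to be learned by trying. In the mouse intestinal subserosa, Chinese calligraphy ink does, staying local and colouring the node in seconds. India ink and graphite, though equally black, don't visibly drain, possibly because their particles or formulations differ. Evans blue and Chicago blue at 2% spread too far.

I would suspect the same in rats, but check first. Start with AMI calligraphy ink straight from the bottle, slide the needle in flat with the bevel up, and raise a 10 µl pocket under the ileal serosa. Accept the ink if it stays compact and darkens a vessel and node within a minute. If good pockets yield nothing, try another ink before altering your technique.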